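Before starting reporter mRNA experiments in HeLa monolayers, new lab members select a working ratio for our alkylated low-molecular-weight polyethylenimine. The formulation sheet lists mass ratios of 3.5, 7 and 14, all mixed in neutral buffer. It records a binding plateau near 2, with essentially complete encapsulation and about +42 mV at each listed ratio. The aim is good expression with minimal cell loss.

The lowest ratio is under twice the binding plateau, and no diameter is recorded. It could be aggregated despite its charge.

1. Size each ratio at dosing time before predicting survival. Micron-sized material probably sediments, making a low ratio both brighter and deadlier.
2. Repeat any aggregated recipe at pH 5.4, controlling for buffer and polymer separately. With composition fixed, smaller particles and recovered viability implicate aggregation.
3. Adopt a dispersed, tolerated ratio with adequate expression, even if it uses more polymer, because brightness alone can reward clumping.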